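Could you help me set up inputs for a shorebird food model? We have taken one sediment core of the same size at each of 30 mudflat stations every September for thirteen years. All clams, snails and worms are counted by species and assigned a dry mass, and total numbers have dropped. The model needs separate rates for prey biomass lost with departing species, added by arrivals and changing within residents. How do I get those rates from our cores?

Rates calculated straight from the cores would treat every species missed by chance as a departure or an arrival. Correcting them with a shuffle of pooled years would instead cancel real thinning, leaving your birds with too rosy a food supply. Here is my plan.

Begin by separating each core's animals at random into two approximately equal sets, A and B. Treat these as surveys taken zero years apart. In each direction, total the biomass of species that seem to depart and arrive, and assign the leftover change to residents.

Next, calculate those quantities between Septembers, keeping the same sets and comparing A with A and B with B. Regress each on the interval, anchored by the zero-year values, with random effects for station and both years. Use the slopes as your rates, labelled per half-core. Carry uncertainty into the bird model by refitting 1,000 random subsets in which no core appears twice.

Finally, collect duplicate cores next season. Artificial halves are only lightly validated, and dense clam patches could make neighbouring cores differ much more than halves do.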